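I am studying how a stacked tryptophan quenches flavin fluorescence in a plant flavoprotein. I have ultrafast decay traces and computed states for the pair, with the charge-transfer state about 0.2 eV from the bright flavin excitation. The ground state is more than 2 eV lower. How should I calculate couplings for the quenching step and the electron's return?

The usual two-state fragment charge difference treatment multiplies contamination from nearby excitations by the energy gap. Return couplings can therefore be 30–100 times too large, even with fairly pure states, whereas quenching couplings move roughly threefold at most, up or down.

Diagonalize the donor-minus-acceptor charge matrix across all low-lying states, including the ground state. Transform your Hamiltonian into that basis, rediagonalize within the neutral (eigenvalues near 0) and charge-transfer (near ±2) blocks, and use the cross-block elements. Experience elsewhere is mixed, so add states until these stabilize and compare with the pairwise answers.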